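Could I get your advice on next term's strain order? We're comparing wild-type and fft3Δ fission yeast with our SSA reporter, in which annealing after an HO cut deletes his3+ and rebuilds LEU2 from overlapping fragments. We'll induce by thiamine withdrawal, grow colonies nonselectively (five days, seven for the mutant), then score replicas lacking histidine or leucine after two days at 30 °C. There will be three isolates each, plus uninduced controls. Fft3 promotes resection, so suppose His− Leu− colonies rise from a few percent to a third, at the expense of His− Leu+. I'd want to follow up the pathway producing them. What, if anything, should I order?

Your order depends on what those His− Leu− colonies contain, so I would start with the ways a colony could earn that score. The tempting one is that slow resection prevents annealing and another pathway takes over. That is possible, but simple end joining would usually preserve his3+ unless the cut or a deletion disrupted it, and an unrepaired break in an essential chromosome gives no colony. A third of survivors would be a lot of unusual repair, unless survival had fallen sharply.

Marker loss before induction, or a stray mutation in one strain, should show up in your uninduced controls and three isolates, so neither concerns me much. Less efficient HO cutting would leave more His+ colonies, which is not the shift you describe.

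What those controls cannot tell you is whether a mutant cell that has correctly rebuilt LEU2 will score as Leu+. You already give fft3Δ seven days instead of five to form colonies, yet both strains get two days on the replicas. LEU2 is a budding yeast gene standing in for leu1+, and a single copy may complement only modestly. Add slow growth, and possibly altered expression in a chromatin mutant, and a true SSA product could look blank at two days. It would have lost his3+ as well, so it would move from His− Leu+ to His− Leu−, exactly the exchange you anticipate. I can't be certain this would happen, but I consider it at least as plausible as a new repair route.

I would therefore order no pathway mutants yet, only primers that distinguish rebuilt LEU2 from the unrepaired reporter. Keep the leucine-free replicas for several more days, and run the PCR on about twenty of the mutant's double negatives, picked from the nonselective plates. If they carry the normal SSA product, there is no alternative pathway to chase. Should most really lack it, their structure will tell you which strains are worth buying.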